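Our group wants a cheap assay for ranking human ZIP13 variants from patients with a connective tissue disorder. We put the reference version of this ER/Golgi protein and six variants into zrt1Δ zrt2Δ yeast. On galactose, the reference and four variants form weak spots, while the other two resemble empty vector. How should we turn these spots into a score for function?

First establish why the reference protein slows growth. Organellar ZIPs can apparently cause cytosolic zinc excess even when uptake is crippled, so your weakest spots might contain your best transporters.

Plate matched serial dilutions of every strain, including vector, on induction agar with and without the membrane-permeable chelator TPEN. Try 20 µM and step down if vector is inhibited. Ask whether the reference grows better than it does untreated, since catching up with an ailing control is insufficient. Such recovery fits zinc transport, as chelation should do nothing for general expression stress. A 3 mM ZnCl₂ plate can add support, but extra sickness alone could come from unrelated stresses.

If the reference recovers, provisionally score variants by how much TPEN-reversible inhibition they cause. Check protein levels before calling the two healthy variants transport-defective. If neither treatment changes anything, these spots cannot yet score transport.

This behavior is not established for ZIPs generally, so validate it with zinc add-back and a transport-dead control. The cause of harm in patients may differ from that in yeast.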